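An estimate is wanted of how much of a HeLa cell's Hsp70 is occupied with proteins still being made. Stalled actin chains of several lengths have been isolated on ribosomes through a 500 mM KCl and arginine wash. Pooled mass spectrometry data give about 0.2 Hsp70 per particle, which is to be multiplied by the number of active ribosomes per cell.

Digestion erases location, so measured occupancy is M = sC + B. Here C is original chain binding, s is the fraction surviving purification, and B is binding elsewhere.

M is a guaranteed minimum for C only when B vanishes. Yet salt can both lower s and raise B, apparently by removing 40S and baring ribosomal segments.

Before multiplying, therefore, test for B. Look for a low 40S-to-60S ratio, unchanged M across lengths, and Hsp70 crosslinks confined to ribosomal proteins although actin crosslinks elsewhere. Together these suggest M ≈ B, leaving C undetermined.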